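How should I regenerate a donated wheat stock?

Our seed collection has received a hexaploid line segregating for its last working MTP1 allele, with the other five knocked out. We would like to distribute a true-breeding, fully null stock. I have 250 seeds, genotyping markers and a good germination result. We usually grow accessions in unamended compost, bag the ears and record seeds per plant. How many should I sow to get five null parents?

Get the nulls out of compost and onto almost zinc-free feed as seedlings, or you may harvest nothing however many you sow. Without MTP1, the stem nodes stop holding back surplus zinc, and ordinary compost poisons both male and female organs. Donor pollen will not help. Soil with half the zinc produces plants of normal height that still set no selfed seed.

1. Sow at least 150 seeds and genotype promptly. Budget on about one null in thirty, well short of one in four.
2. Rinse every trace of compost from the roots, because a plug brings zinc with it.
3. Pot the nulls in sand and perlite, mixed equally by volume. Grow wild types beside them, ideally siblings from the donor.
4. Make up 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, with 2.5 mM MES at pH 5.8. Add ZnSO₄ to only 0.005 µM. Apply this three times a week until ripe.
5. Test pollen with iodine just before flowering. You want black grains and anthers about 4 mm long. Starchless pollen in anthers of 2–2.5 mm suggests continuing toxicity. Alexander stain can falsely reassure you, since partly filled dead grains also go red.
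6. If fertility disappoints, measure anther zinc before adjusting anything. Normal compost-grown plants have roughly 90 mg/kg, while sterile nulls run above about 230.

The nulls should then set seed much like the wild types. Keep some plants with one working allele as insurance, since they stay fertile in compost.

This rests on limited evidence from one cultivar, so confirm seed set before advertising the stock, and do not assume it applies to your other cereals.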